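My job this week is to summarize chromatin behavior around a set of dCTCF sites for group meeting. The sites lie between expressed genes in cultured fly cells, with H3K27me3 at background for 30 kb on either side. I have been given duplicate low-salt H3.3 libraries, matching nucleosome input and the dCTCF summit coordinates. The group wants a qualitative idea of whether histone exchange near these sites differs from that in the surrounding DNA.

Seeing dCTCF together with H3.3 makes me check the location. Where dCTCF sits at the boundary of an H3K27me3 domain, H3.3 can peak even though directly labeled histones show reduced turnover. These sites have no H3K27me3 for 30 kb, so they are not at such boundaries, and dCTCF sites elsewhere do not show that mismatch. I can use H3.3 as the ordinary proxy.

I will scale the libraries for depth, divide H3.3 by nucleosome input, and average the log ratio in windows centered on the summits. Then I will compare the central kilobase with flanks 2–4 kb away, doing each replicate separately and bootstrapping over sites for an interval. A heat map will tell me whether a handful of neighboring promoters dominates the average.

If the center is enriched, I will present that as consistent with faster exchange. If it is flat, I will say that H3.3 gives no sign of a difference. The slide will name the proxy and describe the set as a whole. The data I have are enough for that.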